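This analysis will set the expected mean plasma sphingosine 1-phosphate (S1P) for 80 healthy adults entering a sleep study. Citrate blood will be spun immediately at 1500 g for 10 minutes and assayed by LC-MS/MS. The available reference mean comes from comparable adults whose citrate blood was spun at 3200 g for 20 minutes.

We will not assume that our gentler spin reads higher. A moderate spin can remove the large platelet contribution, whereas 2000 g or more for 20 minutes can raise S1P slightly, possibly through release from compressed erythrocytes.

1. Platelet counts will decide the prediction, since removal differs between laboratories for unknown reasons. We will count both preparations and predict a large excess only for platelet-rich plasma. If many platelets remain in ours, we will re-spin the separated plasma at 15,000 g for 10 minutes before freezing, then recount.
2. Only after confirming removal will we expect a mean somewhat below the reference, using 0.9 as a provisional guess at the multiplier.
3. Because evidence for this direction is limited and laboratories disagree, we will check it by dividing each pilot donor's fresh blood between protocols. We will calculate F = exp(mean(ln(new/reference))) and exponentiate the confidence limits of the mean log ratio.
4. After confirming that both datasets treat citrate dilution alike, we will report the reference mean multiplied by F.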